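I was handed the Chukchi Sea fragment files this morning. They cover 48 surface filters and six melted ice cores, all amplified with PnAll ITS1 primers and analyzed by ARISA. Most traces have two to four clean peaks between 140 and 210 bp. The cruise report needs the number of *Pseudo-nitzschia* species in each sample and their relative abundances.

My first impulse is to count peaks, but these primers also match *Fragilariopsis oceanica* perfectly, and it is common in Arctic ice and water. Its 190 bp product would turn one real species into two. If it supplied half the signal, it would also halve every true proportion. I need identities first.

I'll measure our sizing offset with sequenced products and bin at 1 bp. My accepted list is 142 (*P. pungens*), 147 (*P. obtusa*), 150 and 151 (*P. seriata*, counted once, though 150 could be *P. australis*), 168 (*P. delicatissima*), 178 (*P. arctica*) and 180 (*P. granii*).

Richness will be the number of those species present, and each proportion will be that species' height over their combined height. A core showing only 190 bp gets zero richness and undefined proportions.

Unfamiliar sizes could be other polar genera. They and *F. oceanica* get separate columns as shares of total signal. I'll add the unknowns for an upper richness estimate, try them in the denominator, and sequence the common peaks plus any that change my interpretation.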